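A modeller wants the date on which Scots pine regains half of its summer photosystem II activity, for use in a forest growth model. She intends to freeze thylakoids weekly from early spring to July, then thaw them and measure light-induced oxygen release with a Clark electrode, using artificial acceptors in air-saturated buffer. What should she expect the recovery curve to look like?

Let P be production and U be light-driven uptake, which these membranes can show despite acceptors. After dark correction, the signal is N = P − U, so apparent recovery is (P − U)/(P_summer − U_summer).

Because U is stronger in early spring, the curve can start below zero while P is positive. It then climbs as either P rises or U falls, so its halfway date is unreliable.

Removing oxygen suppresses U, although evolved oxygen could revive it. She should bubble every sample to zero with nitrogen, regain zero after adding thylakoids, seal, illuminate, and fit the curve to those net yields.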